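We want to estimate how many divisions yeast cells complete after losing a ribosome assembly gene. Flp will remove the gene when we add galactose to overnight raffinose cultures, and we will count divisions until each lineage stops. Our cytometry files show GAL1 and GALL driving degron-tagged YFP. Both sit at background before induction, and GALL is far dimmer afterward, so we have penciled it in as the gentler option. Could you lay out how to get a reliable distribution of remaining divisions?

Your division count is meaningful only if the gene is still present when galactose arrives. Cells that lose it overnight will have used up some of their remaining divisions and will pull the distribution downward. Settle the promoter first, because your files cannot show which is quieter: a degron can keep weak expression below detection.

I expect full-length GAL1 to be better. GALL is roughly 50 times weaker when induced, but it has more basal activity in raffinose. The likely reason is that it lacks one of the two adjacent Gal4 sites needed for Gal80 to repress completely. Glucose hides the defect by adding Mig1 repression.

1. Rebuild both reporters with stable YFP, each as a verified single integration.
2. Record steady-state fluorescence in every medium used before induction, especially raffinose. Subtract the signal of YFP-free cells grown in the same medium.
3. Divide each corrected value by corrected, fully induced GAL1. This gives the leak on a common scale for your own strain.
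4. Use your degron reporters to follow induction and shutoff in single cells. Take the tightest promoter with a sufficiently prompt, strong and even response. GALL's fluctuating output could also spread out excision times. If GAL1 makes excess Flp, try a shorter pulse or destabilized Flp.
5. Keep the Flp strain on glucose. Assay the excised fraction after raffinose growth and in an uninduced culture at the final time point. Use a DNA assay, since cells that have lost the gene may not form colonies. Reporter leak cannot be converted into a recombination rate.
6. If early excision is appreciable, shorten raffinose growth or add a second layer of control over Flp activity.
7. Measure the excision time course after induction, then count divisions per lineage. Report the distribution together with the pre-excised fraction and the excision delay, because divisions during that delay inflate the count.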